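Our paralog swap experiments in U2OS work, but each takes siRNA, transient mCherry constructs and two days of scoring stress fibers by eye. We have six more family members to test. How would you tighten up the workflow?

Automate the scoring first, since that saves the most time and you can validate it on images you've already scored. Then test all six together.

1. Make lentiviral pools of the siRNA-resistant mCherry constructs, ideally doxycycline-inducible. This takes about three weeks but removes repeated plasmid transfections. For a single pass, keep your working transients.

2. Reverse transfect in glass-bottom 96-well plates, starting around 3,000 cells per well and 10 nM siRNA. Use triplicate wells, with control siRNA, knockdown plus mCherry, and the original rescue on every plate.

3. Fix at your usual time and stain with DAPI, green phalloidin and a far-red whole-cell stain. Acquire nine or more preset fields per well at 20x with autofocus.

4. Segment cells in CellProfiler or Cellpose, enhance linear structures, and measure fiber area per cell area, excluding the cortical edge. If that disagrees with your manual scores, train a CellProfiler Analyst classifier instead. Freeze the settings before testing new paralogs.

5. Compare constructs within the same mCherry intensity window, so poor expression isn't mistaken for failure. Aim for 200 cells per condition in each of three independent experiments, and use experiment means for statistics.

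6. If these are mCherry fusions, accept the rescues, but retest failures untagged before calling them non-redundant. Express mCherry separately from an IRES and check paralog levels by blot. Tags are often harmless, but even a fusion that rescues its own knockdown may have too little activity to replace a relative.

Pilot one plate of controls to settle seeding density, because crowding changes stress fibers and spoils segmentation.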